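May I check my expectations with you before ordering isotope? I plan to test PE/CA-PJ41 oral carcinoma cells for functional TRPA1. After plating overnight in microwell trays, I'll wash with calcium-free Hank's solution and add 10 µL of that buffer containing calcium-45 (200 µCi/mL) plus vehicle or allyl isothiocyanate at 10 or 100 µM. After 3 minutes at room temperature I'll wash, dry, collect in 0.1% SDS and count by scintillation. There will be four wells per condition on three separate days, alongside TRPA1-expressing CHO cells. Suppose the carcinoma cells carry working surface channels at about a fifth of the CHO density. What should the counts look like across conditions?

I start from what the counter sees, which is any calcium-45 left with the cells after washing, whether it entered through channels or simply stuck. Each well receives 2 µCi, about 4.4 million dpm. The calcium-free buffer makes me wonder whether there is enough calcium to carry a flux, but the isotope brings carrier. At a typical specific activity of roughly 10–20 mCi/mg, that is a few hundred micromolar, ample for entry through TRPA1. Omitting unlabelled calcium keeps the specific activity high and, if anything, slows desensitisation.

Could background hide a fifth of the CHO response? A few thousand cells occupy roughly 5–10 nL, so accumulating label merely to the bath concentration gives a few thousand dpm, and buffering and sequestration allow more. Just 10 nL of leftover loading solution would give a similar count, so washing matters. Several rinses readily dilute it well below that, however, and the remaining surface binding and basal uptake also appear in the vehicle wells. Three minutes of channel opening should stand above them.

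I also ask what I would see without TRPA1. Allyl isothiocyanate is an electrophile and could disturb calcium handling by other routes, but 100 µM for three minutes at room temperature is unlikely to cause much leak, and 10 µM still less. I would expect counts close to vehicle. An antagonist such as A-967079 would confirm the attribution.

So I expect the carcinoma counts to be lowest with vehicle, raised at 10 µM, and highest at 100 µM, though much less than tenfold higher because activation saturates. The CHO cells should show the same order with larger increases. After vehicle subtraction, the carcinoma response per cell should be very roughly a fifth of theirs, possibly more if CHO uptake plateaus. I would order the isotope.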